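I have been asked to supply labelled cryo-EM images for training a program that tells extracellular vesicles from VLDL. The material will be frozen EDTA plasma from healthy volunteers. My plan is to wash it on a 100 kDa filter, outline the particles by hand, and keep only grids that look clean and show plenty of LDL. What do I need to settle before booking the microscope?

My rule would discard usable grids. Human plasma washed this way looks very grainy, with VLDL discernible but LDL indistinct. That rests on limited inspection of images, but I won't fail a grid for those features alone.

My labels need clear outlines, and size exclusion chromatography clears that background while recovering vesicles and VLDL together. I'll load 0.5 mL of clarified plasma on a 35 nm qEVoriginal Gen 2 column in DPBS, let 2.9 mL pass, and collect four 0.4 mL fractions. My training images will come from the second.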